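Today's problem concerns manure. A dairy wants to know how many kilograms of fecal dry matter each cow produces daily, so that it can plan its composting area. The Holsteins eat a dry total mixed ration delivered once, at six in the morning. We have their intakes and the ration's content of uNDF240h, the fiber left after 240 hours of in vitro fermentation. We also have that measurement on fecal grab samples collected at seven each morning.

You would divide daily marker intake by fecal marker concentration, but look at the clock first. Fecal uNDF240h tends to bottom out during the four hours after feeding and peak around twelve hours. Our denominator is therefore probably too small, making fiber digestibility look low and manure output high. Resample for three days at two in the afternoon, eight hours after feeding, or average samples taken at twelve and twenty-four hours. Then divide. These times rest on thin evidence, so check them against round-the-clock composites from several cows.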